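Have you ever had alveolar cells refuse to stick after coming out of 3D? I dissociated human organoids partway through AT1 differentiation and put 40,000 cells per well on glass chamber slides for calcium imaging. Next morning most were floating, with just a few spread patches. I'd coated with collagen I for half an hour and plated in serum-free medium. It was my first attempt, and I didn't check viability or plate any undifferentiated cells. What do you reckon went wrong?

My best bet is the coating, as this is a common problem on glass. In order, I'd consider these causes:

1. Brief collagen coating without serum gives little to grip. Use 2 to 5% Matrigel for an hour at 37°C, adding 5 to 10% serum overnight if your experiment allows.
2. Dissociation may have damaged the cells. Stop at small clusters, check for viability above 80%, and add 10 µM Y-27632 overnight, washing it out well before imaging. Adult organoids given a LATS inhibitor without CHIR99021 and growth factors can be hard to dissociate unharmed, so if that's your recipe and viability is low, try the inhibitor in complete expansion medium, expecting a mixed culture.
3. Partly differentiated cells may reattach poorly, so try plating them as AT2 cells and differentiating on the slide.

To separate these, check viability, then plate differentiated and undifferentiated cells on both coatings, leaving them undisturbed for 48 hours. If glass still fails, use polymer imaging slides. Keep your spread patches, which may be enough for a pilot.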